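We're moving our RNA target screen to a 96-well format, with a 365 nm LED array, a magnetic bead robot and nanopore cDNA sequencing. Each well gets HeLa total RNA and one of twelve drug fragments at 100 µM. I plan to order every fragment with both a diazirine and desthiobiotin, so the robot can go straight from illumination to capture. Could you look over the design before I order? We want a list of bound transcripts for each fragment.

Order the fragments with a diazirine and a compact alkyne instead. Illuminate, precipitate, and only then attach desthiobiotin azide by copper-catalysed click chemistry. A built-in tag or its linker can associate with unrelated RNAs, which light then traps permanently. That background can conceal real targets on any sequencer, even when free fragment competes successfully. The extra handling costs roughly half your material but is worthwhile. Include ligand-free diazirine-alkyne wells and call hits against them. Evidence across ligands is thin, so check a pilot plate for capture of housekeeping transcripts by RT-qPCR.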